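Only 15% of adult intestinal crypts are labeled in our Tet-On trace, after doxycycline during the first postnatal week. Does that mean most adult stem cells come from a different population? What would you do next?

No. Incomplete labeling is the likelier explanation. If you dosed only the dam, milk may have delivered too little doxycycline, and rtTA expression can be mosaic. Crypts also drift to monoclonality, so neutrally labeling 15% of the founding cells would give roughly 15% labeled adult crypts.

I would repeat the pulse, injecting pups at birth (100 mg/kg intraperitoneally) and giving the dam 625 mg/kg chow until P7. Leave some uninjected, since milk may suffice in intestine. Collect littermates two days after withdrawal, at weaning and in adulthood, scoring matched intestinal regions. Measure initial labeling among both driver-expressing cells and all intervillus progenitors, and include no-doxycycline controls.

If few driver-expressing cells are labeled, check for injection leakage, then pilot repeat doses or try another driver. If nearly all are labeled but adult crypts remain mostly negative, another source becomes plausible, especially if the labeled fraction falls over time. Confirm that by tracing the candidate population independently. If your reporter is tetO-H2B-GFP, division dilutes it, so switch to a permanent Cre reporter.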